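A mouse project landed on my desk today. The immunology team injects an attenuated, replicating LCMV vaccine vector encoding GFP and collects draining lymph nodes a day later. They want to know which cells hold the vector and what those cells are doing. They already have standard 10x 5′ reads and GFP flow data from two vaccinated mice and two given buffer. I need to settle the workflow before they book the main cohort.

What stands out is that this is an arenavirus sampled in vivo. Its RNAs lack poly(A) tails, but that is no reason to write off the libraries or order primers. Unmodified oligo-dT 5′ chemistry detects LCMV vector RNA in something like a third of human monocytes after a day in culture. I can't assume that figure for mouse nodes, where performance is unestablished, so the existing samples will be my pilot.

First, and most important, I'll build a mouse reference with the NP, GP, L, Z and GFP coding sequences entered as annotated genes, and realign all four animals. I'll top up sequencing if depth is below 30,000 reads per cell.

Next, I'll mark any cell with a vector count as positive and work out positives over total for each mouse and cell type. I'll keep depth-normalized NP among positives as a separate measure, since a rarely positive population could still carry a lot per cell.

Then come the controls. Buffer mice should have no positives, and I'd look for signal mainly in myeloid cells, though tissue tropism may differ. Those mice say nothing about vector RNA released during dissociation, so I'll also examine empty droplets and lymphocytes from vaccinated nodes. Appreciable background means a stricter cutoff.

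After that, I'll set the fractions beside the flow data. Only if clearly GFP-positive populations keep giving poor vector signal will I consider custom primers. Otherwise the cohort gets the kit as supplied. If rare dendritic subsets matter, I'll enrich for MHC class II, the mouse counterpart of HLA-DR selection, and still expect small numbers.

Finally, I'll compare host genes across positive, exposed negative and buffer-control cells within each type. My report must say that negatives can hide missed infections and that containing RNA doesn't prove a cell is producing virus.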